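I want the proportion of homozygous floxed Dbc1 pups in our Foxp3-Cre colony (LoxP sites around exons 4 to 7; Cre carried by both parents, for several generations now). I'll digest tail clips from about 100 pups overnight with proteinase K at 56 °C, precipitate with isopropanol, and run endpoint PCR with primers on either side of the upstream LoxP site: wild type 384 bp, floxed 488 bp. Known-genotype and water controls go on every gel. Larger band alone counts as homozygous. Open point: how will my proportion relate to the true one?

One of the primers flanking the upstream LoxP site sits inside the segment that Cre removes, so an excised allele gives no band. A floxed/deleted pup will show only 488 bp and be scored as homozygous floxed.

Excision confined to regulatory T cells would not matter, since they contribute very little tail DNA. The error needs deletion in the germline or early embryo. Foxp3-Cre can be active outside regulatory T cells, including in the germline, and here Cre and the floxed allele have passed through both parents for several generations. Once made, a deleted allele is inherited with or without Cre, so this is a realistic risk. Known-genotype controls will look normal regardless.

My proportion will therefore be an upper bound, too high by the fraction of pups that are floxed/deleted. That could be small or, if a key breeder carries the deletion, large. For example, a floxed/deleted by floxed/floxed cross would score as 100% homozygous when only half are. Wild-type/deleted pups would also pass as wild type, and deleted homozygotes would look like failed reactions.

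I will add a primer beyond the downstream LoxP site to give a distinct deletion product with the upstream forward primer, and test the breeders and pups. A strong deletion band indicates inherited or widespread excision, whereas a faint one may come from resident T cells. Only pups with 488 bp, no 384 bp and no substantial deletion band will count.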